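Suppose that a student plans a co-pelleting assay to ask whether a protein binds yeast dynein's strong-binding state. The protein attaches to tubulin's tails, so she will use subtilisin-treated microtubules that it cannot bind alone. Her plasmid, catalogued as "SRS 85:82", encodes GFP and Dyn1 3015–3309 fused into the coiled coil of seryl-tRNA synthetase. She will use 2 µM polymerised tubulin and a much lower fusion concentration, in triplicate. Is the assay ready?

One might first fear that the partner will pellet without dynein, but removing the tails has closed that route.

Less conspicuous is that the protein's state is known only from a name, while it is physically set by a junction between helices. Shifting such a junction by about one helical turn changes how the strands pack, and that change can travel to a distant binding site. The residue numbers are therefore better evidence than the catalogue.

For yeast dynein, 85:82 corresponds to 3019–3309. Her fragment is four residues longer and behaves as the weak 89:82 register. With tubulin T in excess, fraction bound = Bmax × T/(Kd + T). Taking a rough Kd of 8 µM, she will reach only a fifth of maximal binding, against two-thirds for a Kd of 1 µM. The fusion that does pellet may also carry less partner per molecule, so a faint band could be misread as no interaction.

She should first graft Dyn1 3097–3220 onto SRS's own coiled coil, with no flexible linkers, and verify a Kd close to 1 µM. If the partner needs the stalk, she should instead use 3019–3309 with a K3077C/A3250C disulfide, in non-reducing buffers. She can then titrate the new fusion against fixed partner and plot recruited partner against bound fusion. That readout comes from microscopy and needs validating for pelleting, with kinesin–SRS as the scaffold control and 3015–3309, correctly relabelled, as the weak comparison.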